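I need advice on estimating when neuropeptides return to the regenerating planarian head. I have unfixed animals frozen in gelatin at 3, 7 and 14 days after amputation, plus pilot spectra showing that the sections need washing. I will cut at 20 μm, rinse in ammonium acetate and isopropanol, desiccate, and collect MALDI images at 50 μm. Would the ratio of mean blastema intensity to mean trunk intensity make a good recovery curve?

It can, provided the blastema survives preparation. Evaporation in a desiccator or under nitrogen can crack this delicate tissue, probably through capillary stress, and missing tissue would read as delayed recovery. Transfer each section, still wet with isopropanol, into a critical point dryer. Replace the solvent with liquid CO₂, hold above 1200 psi and 31 °C for 4 min, and depressurize slowly while warm. The benefit is only qualitatively established and losses remain possible, so compare photographs from before rinsing and after drying, and calculate ratios only from intact regions.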